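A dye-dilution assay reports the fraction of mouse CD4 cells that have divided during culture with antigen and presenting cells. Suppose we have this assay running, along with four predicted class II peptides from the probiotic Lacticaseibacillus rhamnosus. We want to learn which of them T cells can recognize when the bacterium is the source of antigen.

Signal requires both specific precursors and displayed epitope. Bacterial immunization supplies roughly N × F × s precursors, where N is cells plated, F is the bacterium-reactive fraction, and s is this epitope's share. A small s can bury real responses in background division.

Therefore, raise precursor numbers by immunizing with each peptide separately in adjuvant. Then test display by culturing with whole killed bacteria, alongside peptide cultures that confirm priming. Subtract unstimulated division, and require both signals above adjuvant-only controls. This readout is an extrapolation, so check winners with tetramers after colonization.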